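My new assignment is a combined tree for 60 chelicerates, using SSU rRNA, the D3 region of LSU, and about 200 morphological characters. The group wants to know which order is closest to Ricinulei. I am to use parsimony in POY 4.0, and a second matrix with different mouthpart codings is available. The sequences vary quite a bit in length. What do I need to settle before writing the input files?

The big decision is how much of the alignment I let POY choose. If I leave it all free, switching matrices could change the implied alignment and erase a molecular clade of orders, even under equal costs. That is probably because nucleotides shift to suit morphology, though weak molecular support could simply be outvoted. I will fix what structure can align.

First, I will align to structural templates within each group, then across groups. I will fold unclear regions in Mfold, obtain consensus structures from RNAalifold, and confirm stems by compensatory substitutions. This deserves the most care, since any mistake gets frozen in.

Confident regions go in as prealigned, with equal costs and gaps as a fifth state. Each ambiguous region becomes a separate unaligned fragment, with variable stem tips joined to their loops.

My helix, weighting and support choices are serviceable, without being proven best. Non-homologous helices go into different fragments, helix presence becomes one character, and nucleotides of novel helices are excluded. Morphology gets weight one under equal costs. For other schemes, I will change costs only in ambiguous regions and weight morphology by molecular tree length under that scheme divided by molecular tree length under equal costs. I will pick the scheme minimizing (combined length − sum of separate partition lengths) / combined length, and calculate Bremer support.

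Separate molecular and morphological trees will show me which clades disappear on combination. I will also run the second matrix. With the whole protocol, I expect molecular searches roughly nine times faster and, under equal costs, steadier relationships among orders. Costs still matter, and steadier does not mean correct.

A slightly shorter unconstrained tree will not sway me, since extra freedom lowers cost. I will report the structure-constrained combined tree, calling the position of Ricinulei unsettled if the matrices disagree.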